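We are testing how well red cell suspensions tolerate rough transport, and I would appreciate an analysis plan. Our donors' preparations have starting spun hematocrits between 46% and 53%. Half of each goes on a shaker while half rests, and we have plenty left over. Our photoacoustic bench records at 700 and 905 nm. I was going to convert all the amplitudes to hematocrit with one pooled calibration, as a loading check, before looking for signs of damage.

Your loading check actually contains the damage readout. Rupturing cells in concentrated blood lowers near-infrared amplitude even though all the hemoglobin stays present. A damaged sample therefore resembles one that began with fewer cells, and only its own baseline can separate those possibilities.

1. Pair every shaken half with its rested half, whose spun hematocrit is H0.
2. Measure both in the same geometry, normalizing peak-to-peak amplitudes for fluence and gain.
3. Obtain a and b from Pi = εHb(λi)·a + εHbO2(λi)·b, using the extinction coefficients at your two wavelengths. Their sum is T for the shaken half and T0 for the rested half.
4. Calculate intact hematocrit as H0·T/T0 and lysed fraction as 1 − T/T0.
5. Correct the results with donor-matched standards containing 0–30% clarified lysate, since the upper end often reads high. Confirm by assay that these standards retain their hemoglobin.

Experience with this approach is limited, so spin the shaken samples too. Expect hematocrits to agree within about 10% up to roughly 15% lysis, and use replicates to find your detection limit.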